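Dear student,

A comparison run at a single setting flatters whichever candidate happens to suit it. In yeast extracts that make protein, creatine phosphate is a better fuel than a sugar phosphate after desalting, yet can lose in crude extract. Desalting probably strips out small molecules needed to use the sugar.

Timing can do this too. In citrated blood rested for half an hour, platelets respond more to the activator TRAP when the diluent contains calcium. Minutes after collection, plain saline apparently wins, and nobody knows why. Each ranking depends on a background choice.

Now to your plan.

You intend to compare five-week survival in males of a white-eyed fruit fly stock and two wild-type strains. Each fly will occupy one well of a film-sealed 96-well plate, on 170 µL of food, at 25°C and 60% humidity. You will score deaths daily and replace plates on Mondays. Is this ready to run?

Your background choice is a maintenance interval applied to unlike stocks. Where tolerances differ, such a choice enters the result disguised as a property of the candidates. A week in one sealed well can suit a white-eyed stock while wild-type flies die early, so you could report a genetic difference in ageing that comes from the housing.

You couldn't guess the hazard from yeast or blood. It appears to be condensation, with merging droplets causing accidental deaths, rather than food drying out. Larger wells don't help, and may make things worse for old flies.

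Please keep the 96-well plates, let the food cool and its surface dry before sealing, and change plates every Monday, Wednesday and Friday. Aspirate the flies through a cross cut in the film to avoid anaesthesia. This improves survival in sensitive strains, though it may not restore full lifespan. If the work is too much, run fewer plates and keep the 2–3 day interval.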